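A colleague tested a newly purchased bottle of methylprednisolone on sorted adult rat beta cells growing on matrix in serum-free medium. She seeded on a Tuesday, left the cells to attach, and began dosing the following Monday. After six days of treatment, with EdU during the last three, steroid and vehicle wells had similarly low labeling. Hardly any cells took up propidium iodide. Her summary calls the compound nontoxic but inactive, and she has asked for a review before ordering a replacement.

Repeat the assay with the same bottle on fresh cells, giving the first dose the day after seeding. Tuesday to Monday is six days, by which time these cultures can have lost their proliferative response to glucocorticoids. Dye exclusion offers no reassurance, since unresponsive cells remain alive. For now, the summary should read, "No increase when started on day 6; inconclusive because cells may have lost responsiveness." Replicating that schedule or extending its pulse would settle nothing.

For the repeat, use 804G matrix and Ham's F10 supplemented to 10 mM glucose, 0.5% lipid-rich albumin, 2 mM glutamine and 50 µM IBMX. Record a baseline live count on day 1. Divide each preparation among treatments on days 1–7, days 6–12 and days 1–12, using 0.1–1 µM 6α-methylprednisolone and a matching vehicle group for every schedule. Change medium and compound every three days. The early starts must not slip past day 3.

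The first two schedules compare culture ages at equal exposure. The third preserves her original endpoint and should become her routine, because sustained early treatment goes on recruiting cells for about two weeks.

Label each group with 10 µM EdU over its last 72 hours. All three schedules leave the necessary two days or more between first dose and pulse. In parallel wells, stain with Hoechst and propidium iodide, count all live cells, and calculate ratios to vehicle and to baseline. Increased labeling need not mean more cells. She should look for roughly 1.5-fold expansion after treatment on days 1–12, with little change in the first week.

A response on days 1–7 but none on days 6–12 would clear the bottle and confirm a timing effect. Failure of both calls for checking dose, glucose and EdU detection. This comparison is worth the wells, because the window has limited support, no known mechanism and an untested boundary on days 4 and 5.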